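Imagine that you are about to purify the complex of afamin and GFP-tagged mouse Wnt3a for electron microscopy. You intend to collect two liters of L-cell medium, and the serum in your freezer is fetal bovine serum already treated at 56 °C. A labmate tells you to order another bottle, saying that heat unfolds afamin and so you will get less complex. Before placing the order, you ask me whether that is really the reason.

The unfolding is only a possibility. We know that heated serum gives less of the complex, and that it does so by supplying too little functional afamin. Direct heat damage to afamin itself has not been shown. Happily, you can fix your preparation without settling that question.

First, order unheated serum. Alternatively, add purified human afamin to the culture medium, titrating the dose in small cultures. Either route gives you more complex. Simply growing more flasks with your frozen serum would give you more of a mixture dominated by high-molecular-weight assemblies.

Second, make a pilot batch in FluoroBrite DMEM with 8% serum. Grow nonexpressing cells alongside it, because the medium has a background peak near 4.2 S that looks temptingly like monomer.

Third, run both media in an analytical ultracentrifuge with fluorescence detection, at 42,000 rpm and 20 °C. Add no detergent and do not concentrate them.

Fourth, fit a c(s) distribution. Measure the medium's viscosity, η, and density, ρ, and calculate s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Here v̄ is the partial specific volume, and w means water at 20 °C.

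Fifth, integrate. Your complex sits near 7.0 S, and the large assemblies begin near 9.6 S. Divide each area by the total. Even with unheated serum, expect only about a third in the complex and about half in assemblies. Those assemblies still signal, so when you separate them away, do not write "inactive aggregate" on the tube. They are simply a different form from the one you want to image.

So place the order, or buy the afamin. Then use the pilot's 7.0 S fraction, rather than total GFP fluorescence, to work out how much medium your grids will require, and scale up under those same conditions.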